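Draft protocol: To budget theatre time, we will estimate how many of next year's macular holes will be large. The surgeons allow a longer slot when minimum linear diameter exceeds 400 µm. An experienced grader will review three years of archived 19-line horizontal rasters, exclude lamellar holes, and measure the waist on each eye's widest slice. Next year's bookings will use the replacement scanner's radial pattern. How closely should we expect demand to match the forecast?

Comments: The forecast rests on widths taken along a single axis, but will be tested against widths taken along many. The widest of several parallel cuts is not necessarily an object's widest span. If the object is elongated and tilted, every cut is too short, and a count of objects above some limit comes out low.

The archive supplies those parallel cuts. Some holes filed as medium would be booked as large next year, so expect demand for long slots to exceed the forecast, even with no change in the patients.

Minimum linear diameter is the waist of the widest meridian, and that meridian departs from horizontal in around three quarters of readings. Standard rasters lose about 13% as a result. The size of this correction rests on limited evidence, so amend the protocol as follows.

1. Record each archived reading and its scan mode as an approximate lower bound.
2. Add 45 to 50 µm for a rough radial equivalent, counting holes within about 40 µm below 400 as probably large.
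3. Present both raw and adjusted counts, and budget provisionally on the adjusted one.
4. Before the old scanner goes, image a series of eyes both ways, and revise the forecast using their mean radial-minus-horizontal difference.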